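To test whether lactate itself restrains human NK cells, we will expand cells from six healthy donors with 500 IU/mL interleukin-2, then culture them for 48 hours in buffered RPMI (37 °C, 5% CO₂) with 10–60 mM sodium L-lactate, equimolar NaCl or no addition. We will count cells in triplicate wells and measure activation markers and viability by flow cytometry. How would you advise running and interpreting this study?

My first thought is whether acidity could masquerade as a lactate effect. Sodium lactate is the conjugate base of an acid with a pKa near 3.9, so even 60 mM should barely move the pH of buffered RPMI. Its uptake does carry protons into cells, but at neutral external pH I would expect a modest, largely regulated change. Any such change would also be part of how lactate acts. A pH check after CO₂ equilibration and at 48 hours is enough.

I take the salt load more seriously, since 60 mM adds roughly 120 mOsm/kg, which could itself restrain NK cells. However, equimolar NaCl closely matches both sodium and osmolality, so the design already addresses that.

I would therefore run it as planned, with NaCl at every dose, equal seeding densities and identical IL-2 throughout. I would count viable cells and read activation markers within the live NK gate. The main comparison is lactate against matched NaCl within each donor, while NaCl against no addition shows the cost of the salt. A dose-dependent fall beyond the NaCl effect would support restraint by lactate at near-neutral pH, whereas equal falls would indicate salt or osmotic stress. Fewer cells with preserved viability would suggest slower proliferation, while falling viability would indicate toxicity. I would give most weight to effects at 10–30 mM, because 60 mM is extreme even for tumours, and would add a target-cell assay before claiming reduced killing.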